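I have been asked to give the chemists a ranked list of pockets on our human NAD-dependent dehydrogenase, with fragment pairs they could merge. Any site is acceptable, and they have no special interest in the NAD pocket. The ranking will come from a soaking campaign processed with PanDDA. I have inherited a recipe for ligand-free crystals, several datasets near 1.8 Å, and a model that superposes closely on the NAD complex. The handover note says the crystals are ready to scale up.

My ranking depends on believable events, so I will grow NAD-bound crystals first. Without NAD, its binding loops may vary between crystals, and PanDDA would bury real fragments under those departures from the average. Neither the resolution nor the superposition excludes that. I will add 5 mM NAD before setting drops, aiming for L/(L + Kd) above 0.95, where L is free NAD in the drop. This costs one pocket whose ligands would probably be unselective. The evidence is limited, so I will check about 40 solvent-only crystals for recurring loop events.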